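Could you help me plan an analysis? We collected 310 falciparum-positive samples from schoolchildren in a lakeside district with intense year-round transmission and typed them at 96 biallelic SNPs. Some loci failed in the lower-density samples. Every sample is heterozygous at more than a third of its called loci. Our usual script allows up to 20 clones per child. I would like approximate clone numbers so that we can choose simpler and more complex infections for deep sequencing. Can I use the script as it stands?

Yes, keep the generous limit. In THE REAL McCOIL's categorical method, the reason to tighten maxCOI arises at low transmission, where single-clone samples without heterozygous calls can receive very high estimates, especially if many calls are missing or show the minor allele. Every one of your samples has abundant heterozygosity, so you have no such samples to protect. A tight cap would only squeeze together the infections you want to separate.

1. Apply your normal quality filters, and confirm that each locus is called in at least 20 infected samples, the default requirement. With 310 samples, this should be easy.

2. Code the calls as 0 or 1 for the two homozygous states, 0.5 for heterozygous and −1 for missing. Keep failed calls distinct from homozygous ones.

3. Run the categorical method with maxCOI at 20 and the starting value, M0, within that limit.

4. Repeat from a different starting value, and check that the chains settle on similar answers, as you would for any such fit.

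5. Compare each sample's heterozygous fraction with the expectation for m unrelated clones. This is the average of 1 − p^m − (1 − p)^m over its called loci, where p is the allele frequency.

6. Export the posterior medians and credible intervals, and choose your sequencing samples from the lower and upper ends of the ranking.

Treat the large values as approximate. Once nearly all loci are heterozygous, another clone changes the calls very little. Middling values tend to be overestimated and the highest underestimated, which can create a false peak in the mid-teens, although that pattern is known from simulations. Your deep sequencing will provide a check.

If you later need better resolution among complex infections, consider varcoding. Divide each sample's distinct non-upsA DBLα types by the number recovered per single-clone control, about 45, and expect gene dropout to make the answer low. For selecting samples, your present script is suitable.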